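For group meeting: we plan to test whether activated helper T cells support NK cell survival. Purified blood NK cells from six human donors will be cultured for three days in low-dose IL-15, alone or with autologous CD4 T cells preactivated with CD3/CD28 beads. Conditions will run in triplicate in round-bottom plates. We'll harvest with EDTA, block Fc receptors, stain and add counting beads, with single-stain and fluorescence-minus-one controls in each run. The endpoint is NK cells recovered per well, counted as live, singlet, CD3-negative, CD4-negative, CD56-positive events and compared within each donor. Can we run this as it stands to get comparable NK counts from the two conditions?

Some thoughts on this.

In round-bottom wells, the NK cells will spend three days pressed against activated T cells, so my first concern is whether they come out equally well from both conditions. Clusters could stay behind or be discarded as doublets, but EDTA and pipetting should break up most of these contacts. Counting beads correct for the volume acquired, and pairing within donors handles differences between people.

Once it reaches the cytometer, a live single NK cell still has to be CD56-positive, CD3-negative and CD4-negative. CD56 should hold up well in IL-15, and Fc blocking limits nonspecific staining. The CD4 requirement is less safe. NK cells can pick up membrane proteins from cells they contact, a process called trogocytosis, and activated human NK cells can also express some CD4 themselves. Both are more likely beside activated helper cells. EDTA won't remove protein sitting in the NK membrane, and such a cell is a true singlet.

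Those NK cells would be discarded mainly in the coculture arm, which could hide a survival benefit or even make the T cells look harmful. Your controls wouldn't flag this, because the staining is real. In fact, a tight boundary drawn from the fluorescence-minus-one tube would exclude dim cells very efficiently. Some CD3 could transfer as well, but I would expect it to be much dimmer than on most real T cells.

I can't predict the size of the loss, but it is plausible enough, and so closely tied to your comparison, that I would change the gate before running. Keep the cultures and antibodies as planned, drop the CD4-negative requirement, and count CD56-positive singlets with a CD3 boundary that excludes the T cell population while allowing a dim shift. In the first donor, dye-label the NK cells before mixing to confirm that this gate captures the same share of them in both arms. The counts should then be comparable.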